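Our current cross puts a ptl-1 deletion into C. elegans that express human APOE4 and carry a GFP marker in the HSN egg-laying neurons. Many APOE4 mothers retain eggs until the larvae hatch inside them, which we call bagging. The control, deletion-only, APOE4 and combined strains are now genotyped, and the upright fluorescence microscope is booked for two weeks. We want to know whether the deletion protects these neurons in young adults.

Build the comparison around the path of the proximal axon, the roughly 11 µm between soma and vulval muscles. Soma measurements mislead because the deletion alone makes the cell look larger and dimmer without increasing bagging.

1. Put all imaging groups on FUdR from mid-to-late L4. Internal larvae may distort the neuron, and discarding bagged mothers would remove the worst cases.

2. Image 80–100 animals per strain on adult day 3, when bagging rises. Code the files to hide genotype.

3. Learn both normal shapes from controls to avoid false calls. Either a thick segment runs anteriorly and turns ventrally at a right angle, or one thin segment runs directly ventrally.

4. Mark any extra turn near 90°, atypical stretch near 45°, or anterior hook as abnormal, even in an unbroken axon. These resemble guidance errors but accumulate during adulthood, so ignoring them discards the signal.

5. Divide abnormal axons by scored axons and compare strains by chi-squared test. Trace path length as support, since affected axons tend to be longer.

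6. Tally blebbing, beading and missing processes or cells separately, because they track dysfunction inconsistently. Confirm apparent loss with differential interference contrast optics, since APOE4 and the deletion each dim GFP.

7. Count bagging in unsterilized siblings. A useful readout ranks the strains as bagging does, with deletion-only near control. Expect rescue to be partial.

8. Image L4 and day 1 animals, and measure soma distance from the vulva and nerve cord. Defects already present at L4, or displaced somas, would suggest a developmental cause.

Report age-related axon dysmorphia, since a bent axon does not demonstrate cell death. The link to function rests on one laboratory's qualitative scoring of populations, which makes step 7 essential.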